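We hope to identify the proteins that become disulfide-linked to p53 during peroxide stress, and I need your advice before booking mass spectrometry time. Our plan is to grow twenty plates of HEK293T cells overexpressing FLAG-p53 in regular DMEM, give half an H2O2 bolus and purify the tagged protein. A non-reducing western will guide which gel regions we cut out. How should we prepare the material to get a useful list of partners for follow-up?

Grow all twenty plates in low-glucose DMEM, at 1 g/L, before treating. Your partner list depends on having complexes to purify, and in regular 4.5 g/L medium a peroxide bolus gives no clear ones in this system. Low-glucose culture brings them to roughly the diamide level. Adaptation time is unsettled, so try overnight and several days before scaling up. Block thiols before lysis, cut out the regions containing reducible high-mass bands, and rank partners by enrichment over the untreated low-glucose plates. Report the glucose concentration with the list.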